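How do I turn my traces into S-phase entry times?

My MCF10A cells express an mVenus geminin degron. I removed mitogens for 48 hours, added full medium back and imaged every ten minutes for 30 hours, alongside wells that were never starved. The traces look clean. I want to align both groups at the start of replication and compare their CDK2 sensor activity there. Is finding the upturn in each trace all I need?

Best answer: You also need an offset for the refed group. The upturn marks APC/C-Cdh1 inactivation. That roughly coincides with replication in your unstarved wells, but in the first cycle after starvation, EdU only becomes detectable about an hour later. Aligning on the upturn would compare CDK2 activity at different stages. Slow fluorophore maturation might suggest that replication is already underway, yet refed cells half an hour past onset should still have median EdU near background.

Start by fitting F(t) = a + b·t + c·max(0, t − t0) around each sustained upturn, where t0 is onset. Use that fit everywhere, since the offset depends on the detector.

Next, film both conditions again. When plenty of cells are entering S phase, add EdU for 10–15 minutes, fix straight away and link each stained nucleus to its trace. Sort cells by time from t0 to fixation into bins of 20–30 minutes, ideally with more than 50 cells apiece. Plot the median EdU per bin separately for the two conditions. Read off d where the median goes above that of reporter-low G1 cells and remains there.

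Now align cells at t0 + d. For refed cells, time to entry is t0 + d − release time. Make sure d repeats across replicates and is close to zero in the cycling wells. Look at individual EdU values on a log axis too. Medians can conceal early starters, very slow synthesis can be missed, and d only describes the population.

Until then, add one hour to the starved group only and say that you assumed it. Label any uncorrected times as APC/C-Cdh1 inactivation. Support for the hour is thin, and replication stress is a plausible but unproven cause. Measure it afresh for later cycles or if you change the line, reporter or route into quiescence.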